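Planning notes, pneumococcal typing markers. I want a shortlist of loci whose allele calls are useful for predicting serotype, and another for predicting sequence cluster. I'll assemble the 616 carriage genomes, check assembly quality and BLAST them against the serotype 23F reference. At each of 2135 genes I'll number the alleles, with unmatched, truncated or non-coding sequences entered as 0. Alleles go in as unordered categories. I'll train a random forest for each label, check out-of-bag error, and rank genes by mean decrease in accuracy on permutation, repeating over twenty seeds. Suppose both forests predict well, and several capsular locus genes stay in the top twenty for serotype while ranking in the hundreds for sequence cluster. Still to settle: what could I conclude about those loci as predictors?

Permutation importance measures how much out-of-bag accuracy falls when one gene's calls are shuffled, so it shows how much a fitted forest relies on that gene. Correlated genes can substitute for one another, and repeating over twenty seeds shows whether the ranks are stable against the forest's own randomness.

The capsular locus determines serotype, and its gene content varies widely. Against a 23F reference, many other serotypes will score 0 at some of these genes, pooling absence with divergence and truncation. Does that undermine the ranking? It would matter for claims about particular mutations, but I want predictive calls. With assembly quality checked, failure to match 23F should mostly reflect real capsule differences, so 0 is a legitimate, informative category.

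Sequence cluster reflects ancestry across the genome. Many core genes carry that signal, while capsule switching can move a serotype between lineages. High capsular ranks for serotype and lower ranks for cluster are therefore what the biology predicts.

I could conclude that these loci, as called against 23F, are consistently useful serotype predictors in this collection, and that the cluster forest relies on them much less than on its leading genes. They may still carry some lineage information, since serotype and cluster are associated. They go on the serotype shortlist, and the cluster shortlist comes from that forest's own consistently top-ranked genes.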